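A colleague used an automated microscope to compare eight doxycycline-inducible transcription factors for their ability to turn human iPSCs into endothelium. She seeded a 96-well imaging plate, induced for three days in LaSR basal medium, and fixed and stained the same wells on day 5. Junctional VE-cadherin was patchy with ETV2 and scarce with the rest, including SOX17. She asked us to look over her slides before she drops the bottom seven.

The images may be accurate, but they cannot justify dropping anything yet. Every factor was tested in one medium without passaging, and either choice can hide a good factor. Sparse replating can take SOX17 from almost no VE-cadherin to nearly half the cells. Plain DMEM/F12 can take ETV2 from about a third converted to nearly all.

She should repeat each induction in LaSR basal, mTeSR and plain DMEM/F12, keeping growth factors and maintenance medium constant. On day 2, she should dissociate half the wells with Accutase and replate at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and continued doxycycline. The other wells stay undisturbed, and both sets need uninduced controls.

She should count VE-cadherin, CD34 and CD31 cells separately, since SOX17 gives little CD31 without FGF2. The replating evidence comes mainly from one SOX17 line, so her paired wells must show whether other factors benefit. A factor can go once it stays low across media, densities and induction lengths despite verified expression.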